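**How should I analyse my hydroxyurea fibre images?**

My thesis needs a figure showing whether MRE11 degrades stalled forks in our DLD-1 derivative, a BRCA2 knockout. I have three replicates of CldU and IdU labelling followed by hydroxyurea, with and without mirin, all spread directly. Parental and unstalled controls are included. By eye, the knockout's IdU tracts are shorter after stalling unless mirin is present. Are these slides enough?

**Best answer**

Measure IdU/CldU ratios in dual-labelled fibres on the slides you already have. Score them blind, take each replicate's median, and compare those medians across conditions. A drop in the stalled knockout that mirin reverses supports MRE11-dependent degradation.

Ordinary spreads can miss degradation when one labelled strand survives and keeps the tract looking whole, as seems to occur with RAD52 inhibition. That calls for S1 nuclease before spreading. Your cells lack BRCA2, so both nascent strands are lost and the shortening shows directly. You need no digestion for this figure.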